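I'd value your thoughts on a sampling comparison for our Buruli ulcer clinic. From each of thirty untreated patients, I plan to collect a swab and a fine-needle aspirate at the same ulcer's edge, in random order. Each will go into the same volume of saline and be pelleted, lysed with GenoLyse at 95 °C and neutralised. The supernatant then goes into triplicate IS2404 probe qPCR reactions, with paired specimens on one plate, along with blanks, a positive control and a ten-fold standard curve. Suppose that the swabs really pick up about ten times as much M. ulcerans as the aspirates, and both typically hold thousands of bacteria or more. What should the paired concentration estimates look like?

My first thought is that IS2404 occurs at roughly two hundred copies per genome, so thousands of bacteria supply hundreds of thousands of targets. Even if only a few percent of the lysate enters a reaction, I expect thousands of copies per well, comfortably above the range where random dropout matters. Both specimens come from the same infection, so copy number cancels in their ratio.

I do wonder about inhibition, since GenoLyse leaves a crude lysate. Aspirates can carry blood, and swabs carry pus and necrotic debris, while clean standards and controls would reveal neither. To erase the difference, though, the swabs would need to be delayed by about 3.3 cycles more than their paired aspirates, consistently across patients. Pelleting discards much of the soluble material, hot alkaline lysis denatures protein inhibitors, and only a small aliquot is amplified. Hiding a positive at these loads would take near-complete reaction failure. I could believe that of an occasional very bloody specimen, but not of the series.

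I also consider bacteria staying in the swab fibres or escaping the pellet. Those losses could trim the ratio, but with thorough elution and identical spins, I see no reason to expect a differential loss approaching tenfold.

So I expect the swab estimates to be about ten times the aspirate estimates, a mean paired difference near 1 log10, with swabs crossing threshold about 3.3 cycles earlier at good amplification efficiency. Nearly all specimens should be positive by both methods. On a log-log plot, the pairs should scatter around a line one log above identity, and patchy bacterial distribution may reverse a few. I would proceed as planned, report the geometric mean ratio, and rerun any oddly late or flattened curve at a tenfold dilution.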